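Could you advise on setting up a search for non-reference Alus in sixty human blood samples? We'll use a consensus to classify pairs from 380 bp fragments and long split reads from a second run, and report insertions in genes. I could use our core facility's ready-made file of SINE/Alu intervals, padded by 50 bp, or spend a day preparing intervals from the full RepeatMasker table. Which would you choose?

A ready-made exclusion list carries someone else's decisions about what counts as similar and what counts as close. When your assay confuses more things, or senses them from farther off, whatever lies outside that list comes back as a finding.

The facility's file omits 7SL RNA genes and pseudogenes, which sit in the srpRNA class even though Alu evolved from 7SL and their reads can match it. Its padding also allows only for breakpoint uncertainty, whereas normal pairs of extreme length can project a reference Alu hundreds of bases away. Both would add false entries to your gene report.

Spend the day, and make two files. In one, take the rows named 7SLRNA, add 200 bp on either side, and reject any candidate inside. That width is a practical choice and hasn't been shown to be optimal. In the other, extend all Alu-family rows by an upper percentile of your measured fragment length. Use this only against pair-only calls, because applying it to long, uniquely anchored split reads would needlessly lose real insertions.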